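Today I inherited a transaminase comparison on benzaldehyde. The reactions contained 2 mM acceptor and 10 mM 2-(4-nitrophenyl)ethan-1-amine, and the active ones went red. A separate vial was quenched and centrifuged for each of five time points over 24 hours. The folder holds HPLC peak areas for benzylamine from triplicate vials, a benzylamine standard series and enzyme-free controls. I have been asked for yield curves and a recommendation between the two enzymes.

This donor makes a red precipitate, which would matter if I were estimating product from the color in a plate. The suspension would be only semi-quantitative, and I would need to shake the plate inverted under clear adhesive film, then read it upright without ever changing that film. My numbers, however, are chromatographic peaks of benzylamine itself. The solid was spun out and plays no part in the signal, so ordinary HPLC calibration is right.

I will check that the benzylamine peak is resolved from the donor and absent from the controls, then fit peak area against standard concentration. For each vial, product (mM) = dilution factor × (area − intercept) / slope, including the dilution from quenching. Yield (%) is then 100 × product / 2 mM. As with any workup, I will confirm recovery with a spiked sample and make sure the areas fall within the calibration range.

Then I can plot means and standard deviations against time. My recommendation will rest on the full curves, since an early lead may not last.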